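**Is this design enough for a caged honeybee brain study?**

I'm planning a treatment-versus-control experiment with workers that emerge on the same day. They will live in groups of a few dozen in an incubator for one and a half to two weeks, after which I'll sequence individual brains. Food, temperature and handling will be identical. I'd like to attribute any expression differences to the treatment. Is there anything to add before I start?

Add a way to tell each bee's physiological state. Caged workers separate into nurse-like and forager-like groups by the eighth day of adulthood, with some intermediates, and they need neither light nor foraging experience to do it. The likely explanation is that they mature at different rates.

This matters because the list of brain genes differing between states is about ten times as long as the list differing between gut microbiota treatments. Cages also differ in their forager-like share by more than chance. Your two arms can thus match perfectly in age and still hold different mixtures, which could mask a treatment effect or create a false one.

Here is what I would do.

1. Set up many cages per arm and pick bees randomly from each, collecting more than you plan to sequence.
2. Catch nurses and returning pollen foragers from the hives that supplied your bees. These are your references.
3. Weigh bodies and guts, and have someone unaware of the groups score the hypopharyngeal glands. Put every brain and carcass at −80°C under a shared identifier.
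4. Leave each gutted thorax and abdomen in hexane for ten minutes to extract the cuticular hydrocarbons. Concentrate to about 100 µL and analyze by gas chromatography–mass spectrometry.
5. Express each peak as a fraction of that bee's total peak area, then cluster all bees using Euclidean distances and Ward's criterion. If some caged bees land with nurses and others with foragers, you have mixed states.
6. Check that the forager-like group is lighter on average and has more degenerated glands. Use this as support, and let the hydrocarbons assign individuals.

With mixed states, the first thing to try is choosing already classified brains so that both arms have the same composition. Its benefit hasn't been established, it consumes extra bees, and it subtracts some of the true effect if your treatment changes state. Make your first balanced run a small one, and leave the remaining brains in the freezer while you assess it.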